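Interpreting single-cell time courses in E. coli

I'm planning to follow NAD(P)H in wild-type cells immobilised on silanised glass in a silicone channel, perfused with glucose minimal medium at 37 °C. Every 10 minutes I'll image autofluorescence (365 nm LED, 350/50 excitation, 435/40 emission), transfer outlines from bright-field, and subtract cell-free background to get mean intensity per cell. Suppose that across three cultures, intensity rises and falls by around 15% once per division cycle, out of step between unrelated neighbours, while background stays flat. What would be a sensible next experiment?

Let's start with what gets through the filter. Ultraviolet light excites flavins as well as NAD(P)H, and the two could be present in broadly comparable amounts. But we collect about 415–455 nm, on the blue side of the NAD(P)H emission peak, whereas flavins peak near 525 nm and emit very little below 480 nm. They would need an enormous brightness advantage to dominate. Tryptophan is barely excited at 365 nm, and any steady blue background from other components would mostly dilute the oscillation. NAD(P)H is the reasonable assignment.

Next we compare 15% with what shape can do. As a rounded rod grows from 2 to 4 µm at a width of 1 µm, its average thickness rises by roughly 4%. Blur and constriction add a little, so geometry could contribute but is unlikely to supply the whole swing.

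Could anything run out? As a rough estimate, ten thousand cells consume about a picomole of oxygen per minute, while even 1 µL per minute of aerated medium delivers about 200, with more entering through the silicone. Glucose is in greater excess still. Supply or lamp fluctuations would also move neighbours together, and ours are out of step. Since the NAD(P)H pool turns over in seconds, a rhythm lasting about an hour suggests a slowly shifting metabolic balance or change in protein binding.

We can therefore take this as a probable cell-cycle-linked NAD(P)H oscillation and next ask whether it needs division. We could record a few normal cycles, then perfuse cephalexin to block septation while growth and replication continue, following the filaments for two or three former cycle times beside an untreated channel. Persistence at the old period would show that division and its shape changes are unnecessary, while loss of the rhythm in still-growing cells would point to coupling with septation. A final glucose withdrawal and readdition would confirm that the signal responds to metabolism.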